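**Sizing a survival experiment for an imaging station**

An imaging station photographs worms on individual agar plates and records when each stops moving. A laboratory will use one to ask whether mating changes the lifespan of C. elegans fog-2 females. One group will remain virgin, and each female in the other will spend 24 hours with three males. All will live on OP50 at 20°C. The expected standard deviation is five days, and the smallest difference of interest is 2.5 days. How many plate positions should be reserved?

Reserve enough positions for only 40–45% of either group to die of old age. Ordinary hermaphrodite assays need about 10% extra, but these females suffer much heavier losses, whether a camera or a person scores them.

Virgins can lose over half their number to vulval rupture, in which the intestine extrudes through the vulva. Drying on the wall while seeking males takes only about one in a hundred. Brief mating nearly abolishes rupture, but supplies enough sperm for reproduction to continue as egg laying deteriorates. About half of mated females are then lost to internal hatching.

1. Calculate the age-related deaths needed. For 80% power at two-sided 5% significance, use 16 × (standard deviation / difference)². Here, that gives 64 per group.
2. Divide by retention. At 0.40, each group needs 160 positions. A cautious 0.33 requires about 195.
3. Allow separately for failed matings. If you provisionally assume 70% success, pair about 230 females to obtain 160 mated ones.
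4. Define rupture and hatching beforehand, and log the day and cause of every loss. Inspect the animals, since the time at which movement stops does not reveal why they died.
5. Run a pilot until every animal is dead, so that late ruptures are counted, and revise the reservation. These rates rest on limited evidence, and results from other laboratories are mixed. Diet, temperature and handling may shift them.
6. Tabulate exclusions by cause and group. Equal totals can conceal the removal of a differently selected half from each.
7. Report lifespan as conditional on escaping rupture and hatching. Because censoring may be biased, repeat the comparison with both events counted as deaths.

The second step matters most. Loading just 70 females per group would be expected to supply only about 30 of the 64 deaths required.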